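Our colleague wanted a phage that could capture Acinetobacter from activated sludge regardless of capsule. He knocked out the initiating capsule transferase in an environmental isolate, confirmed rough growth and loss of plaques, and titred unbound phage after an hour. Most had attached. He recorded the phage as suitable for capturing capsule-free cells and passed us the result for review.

Run extracted polysaccharide from the parent and at least two different capsule mutants on an alcian blue gel, and compare their adsorption at 10 and 60 minutes. A rough, resistant knockout, even of the initiating transferase, may retain long polymer and capture most phage, although a similar-looking mutant captures hardly any. If uptake grows only in mutants carrying that polymer, suspect leftover polysaccharide. Uptake without detectable polymer would better support his claim. Findings vary between laboratories and may not extend beyond Klebsiella, so he needs to test this in his own isolate.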